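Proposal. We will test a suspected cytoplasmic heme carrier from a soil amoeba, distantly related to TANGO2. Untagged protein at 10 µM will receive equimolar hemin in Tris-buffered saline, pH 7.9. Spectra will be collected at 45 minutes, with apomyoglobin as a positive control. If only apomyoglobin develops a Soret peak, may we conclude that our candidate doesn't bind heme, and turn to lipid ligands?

Review. The observation period is validated only by a subject known to be fast. Such a control proves that the reagents work, but a sluggish positive and a true negative remain indistinguishable until the sluggish one has had its chance. Veterinary laboratories meet this when typing Campylobacter by sulfide production: slow strains leave the indicator strip white at the standard three days, blacken it by five, and meanwhile get the wrong name.

Your 45-minute scan is that three-day reading, and it could send you after lipids when heme was right. I can't say that the amoeba protein is slow. However, a bacterial TANGO2 homolog can take upwards of four hours to give a peak with ferric hemin, and dithiothreitol both advances and strengthens the signal. A preference for ferrous heme is plausible but unproven.

Please run parallel mixtures with and without 5 mM fresh dithiothreitol for six hours, protected from light at 20 °C. Scan from 300 to 600 nm at the start, at 30 minutes and every hour. Subtract hemin-only and protein-only controls aged under each condition, because the reductant can change heme's spectrum by itself. A slow binder should show a band growing near 412 nm. See both series through before titrating or abandoning heme.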